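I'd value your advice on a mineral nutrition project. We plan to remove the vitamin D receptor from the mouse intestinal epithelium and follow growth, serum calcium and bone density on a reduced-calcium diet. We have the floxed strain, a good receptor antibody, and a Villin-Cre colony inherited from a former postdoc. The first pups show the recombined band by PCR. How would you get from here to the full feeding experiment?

Blood and bone reflect absorption summed along the gut, so crypts that keep the receptor may cover for those that lose it. Your band shows only that some cells recombined.

First, trace that colony's allele or stock number. The choice can decide a result: Lsd1 mutants made with constitutive Tg(Vil1-cre)20Syr retain the protein in a sizable minority of the lining and look healthy, whereas fully deleted ones made with JAX 021504 grow poorly and get diarrhea. That is one gene, and reports from other groups are mixed, so your cross needs its own check.

Next, use your antibody on Swiss rolls from several knockouts, covering duodenum, jejunum, ileum and colon. Include Cre-negative tissue in case stromal staining is too weak to serve as a control. Calculate receptor-positive crypts over crypts counted for every segment of every animal.

Expand only if escape is nearly absent. If patches recur, bring in a different driver, preferably 021504, and stain again. Then compare knockouts with Cre-negative fl/fl littermates, record weights from two weeks, and repeat the count when you collect the bones.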